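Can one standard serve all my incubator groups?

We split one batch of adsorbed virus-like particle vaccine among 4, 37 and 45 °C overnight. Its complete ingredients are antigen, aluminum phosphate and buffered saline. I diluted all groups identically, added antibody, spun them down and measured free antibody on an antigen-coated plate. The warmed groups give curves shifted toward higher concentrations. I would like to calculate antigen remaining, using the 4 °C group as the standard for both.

Best answer: Fit the 4 °C group with a four-parameter logistic curve, then fix its plateaus and slope for both warmed groups. Percent remaining is 100 × standard EC50/sample EC50, where EC50 is the concentration at the curve's midpoint.

Sharing parameters becomes unsafe when samples contain thimerosal and the standard lacks it. That preservative follows the supernatant onto the plate and can change the maximum signal and slope, so it needs a matching unstressed reference. Your groups share one preservative-free formulation. Check the fits as usual and go ahead.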